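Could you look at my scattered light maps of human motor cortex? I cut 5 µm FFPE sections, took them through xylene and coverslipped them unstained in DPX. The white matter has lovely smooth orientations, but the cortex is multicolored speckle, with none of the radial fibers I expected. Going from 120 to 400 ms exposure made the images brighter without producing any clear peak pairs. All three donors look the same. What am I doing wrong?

My best bet is the dewaxing, so try scanning with the paraffin still in place. Scattering depends on refractive index differences, which wax probably enhances around fibers, whereas tissue cleared in xylene and mounted in DPX is almost transparent. Dense white matter still gives enough signal, but sparse cortical fibers disappear, and the software assigns angles to noise. Longer exposure brightens the background too.

1. Take a spare or freshly cut section, dry it below the wax's melting point, and image it without xylene, alcohols or DPX. You can stain it afterward. Without spares or a block, soak a coverslip off in xylene, which may take days, dissolve the remaining DPX and apply a routine stain, though this restores only some cortical signal.
2. Shorten the exposure to avoid saturation, since waxed sections are much brighter, and compare with a DPX slide to see how much your tissue gains. Look for peaks about 180° apart and radial orientations in the deeper layers, which would confirm preparation as the cause.
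3. If peaks stay weak, block stray light, apply a diffuser correction for each angle, and average the raw profiles over 10 to 20 µm before finding peaks. Cutting at 10 µm also puts more fibers in each pixel.
4. For dewaxed sections that must stay unstained, you could remove the DPX and image them dry or rehydrated in water or PBS. The benefit is uncertain, so test one first.

Should the speckle persist, stain a neighbor for myelin to check that radial bundles are preserved and lie in the section plane. If they appear as dots, recut perpendicular to the pial surface.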